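A spreading factor is meant to rank sprays by leaf coverage, dividing a droplet's footprint diameter by its airborne diameter. Bubbles in pipetted surfactant droplets swell the latter, so the factor can drop while coverage improves.

Immunologists similarly judge mutant B cells against normal cells in the same mouse. Strong mutants can suppress their neighbours' division, exaggerating their own apparent gain. In both cases, the experiment alters its own yardstick.

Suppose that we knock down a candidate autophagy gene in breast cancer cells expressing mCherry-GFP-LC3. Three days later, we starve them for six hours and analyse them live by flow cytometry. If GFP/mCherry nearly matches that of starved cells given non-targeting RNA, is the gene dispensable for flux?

Here too the yardstick is exposed to the process under study, so shared changes divide out. mCherry corresponds to the airborne diameter and the normal neighbours. Blocking autophagy spares it from digestion while sparing GFP from quenching, and a necessary gene could look dispensable.

The conclusion is premature, because six hours of starvation can lower mCherry almost as much as GFP. Reports vary, so inspect both channels in your own cells. Repeat every treatment in a line expressing mCherry-GFP without LC3. For each channel, divide knockdown intensity by non-targeting intensity, then divide by the control line's corresponding value to obtain R. Report 1 − R as autolysosome formation for GFP and degradation for mCherry. A hypothetical R of 1.2 in both gives two scores of −0.2, indicating inhibition.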